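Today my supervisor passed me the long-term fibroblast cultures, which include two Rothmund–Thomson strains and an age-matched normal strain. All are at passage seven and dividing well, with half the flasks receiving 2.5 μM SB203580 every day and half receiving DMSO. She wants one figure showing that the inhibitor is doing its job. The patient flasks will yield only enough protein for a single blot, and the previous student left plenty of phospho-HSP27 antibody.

That leftover antibody is tempting, but an unchanged band would tell me nothing certain. HSP27 Ser82 can stay phosphorylated in these patients' cells when p38 is inhibited, even though normal cells lose signal. That rests on few strains, but I cannot risk my only blot. I will spend it on total MK2, which p38 acts on directly, and spread out the 45–50 kDa region. For each strain, I need two bands with DMSO and only the lower with drug. Losing the upper, activated form is the evidence my figure needs.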